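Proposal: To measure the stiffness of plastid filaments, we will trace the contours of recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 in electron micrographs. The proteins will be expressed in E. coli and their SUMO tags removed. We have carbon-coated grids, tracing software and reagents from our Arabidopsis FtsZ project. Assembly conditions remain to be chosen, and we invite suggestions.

Review: An unspecified step tends to be filled with whatever served for the last homologue. Yet kinship does not guarantee solubility, and a protein that precipitates never shows what it can build. With your Arabidopsis solutions, you would be searching grids of clumps, and might decide that the moss filaments are too fragile to trace.

Both moss isoforms aggregate at neutral pH or with raised salt, although nobody knows why, and imitating the stroma is no safer. Lyse and purify them in alkaline glycine buffer, starting at pH 9.5. Assemble 7.5 µM protein at 25 °C in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. After 5–10 minutes with 5 mM GTP, adsorb for 30 seconds, wash three times with water and stain with 2% uranyl acetate. Include a grid without GTP, which should lack filaments.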